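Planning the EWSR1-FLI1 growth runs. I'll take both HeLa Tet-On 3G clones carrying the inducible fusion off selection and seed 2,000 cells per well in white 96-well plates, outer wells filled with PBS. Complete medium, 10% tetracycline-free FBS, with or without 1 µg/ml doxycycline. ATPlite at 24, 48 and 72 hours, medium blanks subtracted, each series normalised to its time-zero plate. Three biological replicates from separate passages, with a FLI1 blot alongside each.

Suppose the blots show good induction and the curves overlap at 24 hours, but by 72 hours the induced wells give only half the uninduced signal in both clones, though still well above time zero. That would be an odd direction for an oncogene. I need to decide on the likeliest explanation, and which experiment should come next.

Let's put a size on the effect first. Half the signal means one lost doubling between 24 and 72 hours. HeLa cells double roughly daily, so we have about halved net growth over that interval. Agreement between two clones makes an insertion-site accident unlikely.

What differs between our wells besides the fusion? Only the induced wells receive doxycycline and have an active transactivator, and neither blanks nor time-zero normalisation cancels that. Doxycycline can inhibit mitochondrial translation and slow proliferation. However, it would have to roughly double the cell cycle time to explain this result, and at 1 µg/ml for three days in glycolytic HeLa cells in complete medium, we expect a modest effect at most. It could contribute, but is unlikely to account for a twofold gap.

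We also assume that ATP per cell is equal in both arms. Induction could change cell size or metabolism after time zero, so that error would not cancel either. Still, living cells defend their ATP concentration, and we would need a halving per cell with no change in number. Having fewer viable cells is the easier explanation.

Is the direction really odd? EWSR1-FLI1 drives growth in a permissive cellular background, but in many other cells it causes transcriptional and replication stress, arrest or death. HeLa cells are already transformed and have little to gain from it. A day's lag fits the time needed for the protein to accumulate and act.

Our likeliest explanation is therefore real growth suppression by the fusion. A signal above time zero shows net growth, but cannot separate slower division from division offset by death. Next we should measure EdU incorporation with DNA content, annexin V staining and direct cell counts at 48 and 72 hours. Including parental Tet-On 3G cells with and without doxycycline will measure the inducer's share, which we expect to be small.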